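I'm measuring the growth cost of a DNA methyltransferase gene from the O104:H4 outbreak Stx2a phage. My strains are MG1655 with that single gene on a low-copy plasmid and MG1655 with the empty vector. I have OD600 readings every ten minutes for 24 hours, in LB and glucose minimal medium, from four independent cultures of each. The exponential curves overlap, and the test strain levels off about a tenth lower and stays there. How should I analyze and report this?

Use an ordinary comparison of growth rate and yield.

Low yield needs different handling when K-12 carries the outbreak phage, or a close relative, as a whole prophage. Such lysogens can grow normally in plain LB and then fall early in stationary phase to roughly 10-30% of the parent's final OD, apparently through spontaneous induction. That is not a rule for all Stx2a phages, since uninduced 933W lysogens can release no detectable phage, but it calls for full curves and phage-to-chromosome ratios in each medium.

Your strain carries one cloned gene, so it has no Stx prophage to induce. Its steady plateau agrees with that, and you can proceed without phage qPCR or titers.

1. Subtract the matching medium blank, and confirm that your readings lie within the instrument's linear range.
2. Average any technical wells within each culture. The independent cultures are your replicates.
3. Plot ln(OD) against time and fit the straight portion, using the same OD window for both strains. The slope is μ, and the doubling time is ln(2)/μ. If carryover from an LB starter creates two phases on glucose, fit the second.
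4. Take each culture's yield as its mean OD over a fixed interval after both strains have leveled off.
5. Compare strains within each medium using Welch's t-test, or a paired analysis if you ran matched pairs on separate days.
6. Show the curves and individual values, and report test-to-control ratios for rate and yield with 95% confidence intervals.

If the yield interval excludes one, report that the construct lowers final OD by about a tenth relative to the empty vector under these conditions. A modest growth cost is a reasonable reading. Because cell size also affects OD, add counts if you want to express that cost in cell numbers.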